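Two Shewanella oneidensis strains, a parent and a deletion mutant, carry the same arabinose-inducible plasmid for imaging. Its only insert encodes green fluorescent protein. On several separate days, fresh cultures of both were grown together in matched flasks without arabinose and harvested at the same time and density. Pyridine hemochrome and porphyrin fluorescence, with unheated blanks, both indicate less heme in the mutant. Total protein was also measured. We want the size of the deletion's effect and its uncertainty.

Begin with what produces a reading. On day i, the heme recovered from a strain is

A = B × H × D × C,

where B is the biomass sampled, H is the strain's natural heme content, D is that day's shared effect on growth and recovery, and C is any change in heme caused by the construct. Dividing by biomass and taking mutant over parent cancels D:

Rᵢ = (H of mutant / H of parent) × (C of mutant / C of parent).

The last factor matters when a construct consumes heme, as a heme oxygenase sensor does. Leaky expression may then disturb the genotypes unequally without inducer, even enough to reverse their order, and cultures lacking the sensor are required. Tight heme binding could also disturb a small pool.

Here the insert is green fluorescent protein. It forms its chromophore from its own amino acids, needs no biliverdin, and neither degrades nor sequesters heme. Leakage would create no heme sink, and the backbone is shared. These strains are comparable to an empty-vector pair, so we take the last factor as one and proceed normally.

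1. Subtract each unheated blank from its heated fluorescence reading to remove existing protoporphyrin.
2. Convert the readings from each assay to heme using its calibration.
3. Divide each amount by the sample's total protein.
4. For each day, calculate Rᵢ and then xᵢ = ln Rᵢ. The logarithm makes multiplicative errors additive.
5. Find the mean x̄ and standard deviation s across the n days.
6. Report exp(x̄) as the fold change. Its 95% confidence limits are exp(x̄ ± t × s/√n), where t is the two-sided critical value for n − 1 degrees of freedom.
7. Do this separately for the two assays and compare them.

If both intervals lie below one, conclude that the deletion lowers heme in this medium.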